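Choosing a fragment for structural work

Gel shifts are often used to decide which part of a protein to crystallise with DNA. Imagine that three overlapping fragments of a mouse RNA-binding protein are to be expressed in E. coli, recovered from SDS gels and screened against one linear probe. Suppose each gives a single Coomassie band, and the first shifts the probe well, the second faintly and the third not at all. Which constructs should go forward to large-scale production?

A quick choice of the first fragment could discard the best binder, because the ranking may reflect how much bacterial RNA each preparation carries. Neither exposure to SDS nor a single protein band excludes this. Human coilin emerges from boiling, SDS-PAGE and electro-elution with RNA and DNA still present, and removing the RNA converts its partial plasmid shift into a complete one. Such persistence and masking are not established beyond coilin, but RNA carryover occurs with various RNA-binding proteins, so each mouse fragment should be cleared of RNA before it is ranked.

First, incubate a portion of each fragment with RNase before introducing DNA. A starting recipe, sufficient to clear visible RNA from human coilin, is 0.5 units of RNase A and 20 units of RNase T1 for every 500 ng of protein, held at 37°C for 30 minutes. Adjust it as required, and take a matching portion through the incubation without enzymes.

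Second, assay each pair in adjacent lanes with the same probe. Two further reactions guard against false positives. Probe mixed with the RNases detects any binding by RNase A itself. Treated fragment without probe reveals co-purified DNA, which outlasts the digest and may resemble a complex.

Third, validate every weak or negative lane, since some proteins precipitate on digestion and others keep part of their RNA. The fragment must remain soluble, and a stained agarose gel must show no RNA. An A260/280 near 0.5–0.7, measured after digestion products have been removed, provides rough support. Residual DNA also pushes this value up.

Where digestion fails, try anion exchange, or alternatively wash the column-bound fragment with 4–8 M urea and refold it. Each strips most RNA from at least one other protein, though recovery of DNA binding by either route is not established. Repeat the validation and the shift on that material.

Finally, rank the soluble, RNA-free fragments, and scale up those that bind best.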